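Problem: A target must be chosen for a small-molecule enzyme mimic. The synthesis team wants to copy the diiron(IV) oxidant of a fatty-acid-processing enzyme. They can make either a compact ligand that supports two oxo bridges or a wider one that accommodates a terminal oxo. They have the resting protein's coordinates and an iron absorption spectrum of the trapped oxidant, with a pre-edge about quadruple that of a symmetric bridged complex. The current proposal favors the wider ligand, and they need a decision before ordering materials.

Cause: A pre-edge arises when iron 1s electrons are excited into 3d orbitals. These weak transitions strengthen when short, covalent, unevenly placed bonds mix in 4p character. A terminal oxo does this, but so do bridges lying much nearer one iron. A closed core can thereby gain about fourfold in calculated area and rival an open one. The spectrum shows a strongly noncentrosymmetric iron but cannot select the ligand.

Remedy: Postpone the order and optimize three families within the protein: symmetric closed, distorted closed, and open. Try different terminal protonation states and hydrogen bonds, which also alter intensity.

Then obtain the two measurements that matter most. EXAFS supplies the Fe–Fe separation, which should be around 2.8–3.0 Å for closed candidates and at least 3.2 Å for open ones. Mössbauer spectroscopy reveals whether the irons are alike. Simulate each candidate from its two computed isomer shifts, trusting them to about 0.1 mm/s, and take the quadrupole splitting from experiment because theory predicts it less well. A closed core skewed enough to be this intense should have very different shifts, so one narrow doublet weighs against it. A pair of doublets leaves both topologies available.

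Finally, check the predicted pre-edge profile, its mean energy Σ(fE)/Σf, and its area kΣf, using oscillator strengths f and transition energies E. Calibrate k and the energy offset on identically treated known complexes, and assume areas are uncertain by 10% or more.

Decision: Order the wider ligand if an open model explains the intensity along with a long separation and similar irons. If a short separation and very different irons fit a closed model, aim for a compact, unsymmetrical ligand. If no candidate fits everything, leave the target undecided.

Limits: Support for such intense closed cores comes from very little modeling, and their prevalence is unknown. Recompute the expected values for this enzyme's donors and spin state.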